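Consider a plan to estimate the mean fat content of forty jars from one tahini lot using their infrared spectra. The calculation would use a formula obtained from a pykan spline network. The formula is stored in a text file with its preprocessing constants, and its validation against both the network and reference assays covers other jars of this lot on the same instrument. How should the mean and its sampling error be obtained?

Each spectrum x passes through fixed preprocessing P and the stored formula f, giving the estimate y = f(P(x)).

Reruns at one seed can disagree badly when pykan converts a network afresh, because that creates a new f. Here f is already saved and validated on matching material. Evaluating it is plain arithmetic, so repeating the conversion would add nothing.

For independently sampled jars, the mean is therefore Σy/40 and its sampling standard error is s/√40, where s is the standard deviation of the estimates. Apply the file once per jar and report both numbers.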